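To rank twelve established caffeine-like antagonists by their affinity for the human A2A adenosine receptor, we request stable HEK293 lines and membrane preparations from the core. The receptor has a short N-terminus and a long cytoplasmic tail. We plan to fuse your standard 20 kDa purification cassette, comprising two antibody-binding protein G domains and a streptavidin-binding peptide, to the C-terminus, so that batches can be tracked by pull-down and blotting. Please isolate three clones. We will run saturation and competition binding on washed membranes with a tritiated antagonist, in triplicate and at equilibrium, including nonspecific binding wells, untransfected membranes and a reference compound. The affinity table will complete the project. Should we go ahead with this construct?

Scintillation counts will measure tritiated antagonist retained on washed membranes. Subtracting nonspecific binding gives receptor-bound ligand, competition gives half-maximal inhibitory concentrations, and the measured radioligand affinity converts those into inhibition constants. The remaining assumption is that the tagged receptor presents the same antagonist pocket as the native one.

Direct obstruction is improbable. Caffeine-like antagonists bind within the transmembrane bundle, toward its extracellular end, whereas the cassette would sit on the other side of the membrane at the end of a flexible tail of roughly 120 residues. The A2A receptor retains antagonist binding even when most of that tail is removed, so an addition at its tip has little opportunity to reshape the site.

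The cassette might alter contacts with cytoplasmic partners or coupling to Gs. That could matter for signalling or agonist affinity, but antagonist binding depends only weakly on coupling, and neither of those other properties is being measured. The protein G domains bind immunoglobulins and are unrelated to signalling G proteins, and the binding assay contains no antibodies for them to capture.

Changes in folding or trafficking could reduce the yield of functional receptor. Misfolded protein would contribute little specific binding, however, so this would lower the number of sites without shifting the affinity of those that remain. Membrane preparations also remove any need for efficient surface delivery, and three clones give a reasonable chance of adequate expression. Saturation curves will establish both site density and radioligand affinity, while the reference compound would reveal a gross pharmacological change.

Finally, HEK293 cells carry endogenous adenosine receptors, chiefly A2B. Their contribution should be small beside an overexpressed receptor, and the untransfected membranes measure it directly.

Go ahead with the C-terminal construct as planned. It is very unlikely to distort the ranking of these twelve antagonists, and the proposed controls are appropriate for the affinity table.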